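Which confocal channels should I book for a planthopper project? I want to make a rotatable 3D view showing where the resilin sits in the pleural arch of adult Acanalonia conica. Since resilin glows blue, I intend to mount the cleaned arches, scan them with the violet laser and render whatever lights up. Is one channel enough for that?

You need two channels and a stain. The violet 405 nm laser makes the chitinous cuticle of this arch glow blue, so a rendering of everything blue would not be a picture of resilin.

Soak the arches overnight in 0.01 mg/ml Acridine Orange, made up in PBS containing 1% Triton X-100, then clear and mount them. Book 488 nm excitation with 520–580 nm detection for the dye, and 405 nm excitation with 410–465 nm detection for the cuticle. Render the stained region as resilin and the remaining blue structure as cuticle.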